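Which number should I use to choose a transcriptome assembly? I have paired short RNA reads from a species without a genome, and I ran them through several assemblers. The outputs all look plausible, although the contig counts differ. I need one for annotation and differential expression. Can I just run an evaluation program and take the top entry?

Your choice of program would largely determine the answer. RSEM-EVAL rewards completeness and, although it penalizes size, tolerates extensive duplication and misassembly. TransRate rewards clean, nonredundant contigs but tolerates broken genes. Their rankings can be almost opposite.

Run both, holding reads and minimum contig length constant. Reports are mixed, so see whether yours actually conflict. Resolve any conflict by measuring full-length recovery (complete BUSCOs and proteins nearly covered by one contig) and redundancy (duplicated BUSCOs and uncovered bases). Reject poor recovery first, then take the leanest of the similarly complete assemblies.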